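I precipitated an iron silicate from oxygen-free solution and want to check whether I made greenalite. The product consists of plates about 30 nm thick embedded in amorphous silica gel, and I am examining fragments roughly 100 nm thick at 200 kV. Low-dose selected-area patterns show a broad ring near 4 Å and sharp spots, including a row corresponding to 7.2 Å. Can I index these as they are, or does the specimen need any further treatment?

Your plates sit in amorphous silica gel, which has no lattice to contribute sharp reflections. You can index the patterns as they are, treating the broad ring as background from the gel.

Extra treatment is useful when such plates are buried in crystalline quartz. That host swamps the pattern and adds spots by double diffraction, so one deliberately amorphizes it with the beam before recording. Your matrix is already amorphous, and further irradiation would only put the product at risk.

Keep the dose low and blank the beam between exposures. Calibrate the camera length against a standard, measure each spot's reciprocal distance |g| from the center, and calculate d = 1/|g|. Check angles as well as spacings on several plates.

The 7.2 Å row is encouraging, but related layer silicates have it too. Look on edge-on plates for greenalite's superlattice of roughly 23 Å, arranging the camera length and beamstop so that spots 0.43 nm⁻¹ apart are distinguishable. X-ray spectroscopy can confirm iron, although overlapping gel will inflate the silicon signal.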